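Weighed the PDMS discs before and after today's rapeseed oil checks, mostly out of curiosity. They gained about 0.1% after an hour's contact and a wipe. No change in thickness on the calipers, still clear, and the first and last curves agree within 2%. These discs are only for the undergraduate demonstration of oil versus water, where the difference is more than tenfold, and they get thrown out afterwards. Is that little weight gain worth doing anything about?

No, carry on using them as they are. PDMS takes up a little vegetable oil, and a wipe leaves a thin film, either of which could account for 0.1%. With no measurable swelling and curves agreeing within 2%, it has no bearing on a tenfold difference, and the discs are discarded before longer exposure could matter.

The only thing to watch on the day is oil getting into the water test, since a residual film can lower the friction and shrink the contrast:

- Run water first and oil second, or keep a separate disc for each.
- Wash the ball and holder with detergent between groups and rinse well, as leftover detergent also lowers the friction in water.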